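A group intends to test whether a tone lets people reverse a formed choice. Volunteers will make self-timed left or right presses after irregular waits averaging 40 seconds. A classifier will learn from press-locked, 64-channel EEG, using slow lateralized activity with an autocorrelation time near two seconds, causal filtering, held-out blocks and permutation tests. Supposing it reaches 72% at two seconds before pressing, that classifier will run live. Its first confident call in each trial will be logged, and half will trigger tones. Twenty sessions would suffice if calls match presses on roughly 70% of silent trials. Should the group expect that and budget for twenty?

The 72% would describe how often lateralized voltage identifies the hand in a window known to fall two seconds before a press. The group wants a live call to mean that a choice has formed. Between those lies an untested step, because the offline windows were selected using the press, and the live system cannot know when that will come.

Is the offline figure itself suspect? Causal filtering prevents movement signals from leaking backward, while held-out blocks and permutations address overfitting and luck. It can be entirely valid for the windows tested.

What does the classifier see during the rest of the wait? Slow lateralized activity keeps fluctuating, and a two-second autocorrelation time gives something like ten to twenty effectively separate looks in 40 seconds. Trained only on left versus right, the classifier has no category for undecided. Its first confident call may well catch an excursion that fades long before the press. Such activity could bias the hand chosen when it happens to precede movement, producing 72% offline, while predicting almost nothing twenty seconds earlier.

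For illustration, if a fifth of first calls land near the press and score 72%, while the rest score 50%, silent trials will match about 54% of the time. A stricter threshold helps only if large excursions are specific to impending movement, which has not been shown. A lasting hand preference within each trial could rescue early calls, but the short autocorrelation offers no support for one.

Randomizing tones preserves a fair comparison, yet many tones would arrive with no formed choice to reverse, diluting the effect.

The group should not budget for twenty on an expectation of 70%. It should first replay the exact first-call rule over continuous held-out recordings, from each trial's start, measuring agreement and lead time. If agreement approaches 70% with calls shortly before pressing, twenty sessions are justified. If calls come early and near chance, as seems likelier, the trigger needs redesigning to detect impending movement before any tone sessions are booked.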